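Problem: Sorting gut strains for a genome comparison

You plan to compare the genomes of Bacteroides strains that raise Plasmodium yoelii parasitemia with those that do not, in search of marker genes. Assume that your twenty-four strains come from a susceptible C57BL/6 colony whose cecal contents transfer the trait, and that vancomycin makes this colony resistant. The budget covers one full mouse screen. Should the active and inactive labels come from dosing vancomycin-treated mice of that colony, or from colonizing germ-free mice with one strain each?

Labels taken straight from germ-free mice could put active strains in the inactive set, so that the genes you want appear on both sides of the comparison. Although germ-free mice become susceptible with whole cecal contents, they can fail to respond to a Bacteroides isolate that raises burden in the vancomycin-treated colony. Such isolates probably rely on partners that survive or regrow after treatment, but dosing, engraftment or host differences could be responsible instead.

Choose the treated colony. The following procedure works in Charles River mice, so copy it whole before adjusting anything.

1. Supply drinking water containing 0.25 g/L vancomycin for two weeks, and replace it weekly.

2. Confirm in feces that Bacteroides are depleted. Do not swap drugs merely because another also produces resistance. Ampicillin and gentamicin each do so in Charles River mice while leaving Bacteroides abundant.

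3. For each day of dosing, grow a 10 mL anaerobic culture of each strain for 48 hours and resuspend the cells in 1 mL of saline.

4. End the antibiotic, gavage 200 µL of a single strain daily for eight days, and then challenge.

5. Include untreated and antibiotic-only colony mice in every batch. Assign labels only when the antibiotic-only animals remain resistant.

6. Call a strain active if it reproducibly raises parasitemia above the antibiotic-only level. It may reach about the untreated level. The label means that the strain can contribute, whether or not it drives the trait naturally.

If a germ-free result later conflicts with a label, give one active strain or saline to both kinds of mice on the same schedule. Run strain-specific qPCR on feces several days after dosing ends. Poor colonization only in the nonresponders suggests failed engraftment, whereas comparable colonization suggests community or host context.

Build the genome comparison on the treated-colony labels, and do not move a strain to the inactive set solely for failing in germ-free mice.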